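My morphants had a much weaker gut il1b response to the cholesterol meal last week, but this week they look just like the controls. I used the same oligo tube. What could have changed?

My best bet is that the knockdown was weaker this week. Injected morpholinos are usually wearing off by feeding age, so a slightly smaller dose or later assay can erase the effect. First, though, compare each week's fed and unfed controls. If il1b was still induced, suspect the knockdown. If it wasn't, the challenge failed.

These are the causes I'd consider, in order:

- Less oligo went in, or the larvae were older. Calibrate each needle by measuring drops in oil (1 nl is about 124 µm across), inject at the one-cell stage, and match last week's assay age and rearing temperature.
- The stock lost activity. Morpholinos can aggregate or come out of solution, especially when chilled or frozen. Heat the tube at 65°C for 10 minutes, vortex, check the absorbance at 265 nm in 0.1 M HCl, and make a fresh dilution. Store it sealed at room temperature.
- The controls responded less. Food preparation, intake and microbiota all affect il1b. Make the meal fresh, keep feeding and sampling times fixed, and use only larvae with food in the gut.
- Last week's result was misleading. Mildly delayed morphants eat less, which mimics a reduced response, and clutches vary. Compare body length, swim bladder inflation and gut filling if you have images.

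The quickest test uses the cDNA you already have. For a splice blocker, run RT-PCR across the targeted exon on both weeks' samples. More correctly spliced product this week points to lost knockdown, while equal knockdown points to the meal or the clutch. A translation blocker needs a protein measurement instead.

Next time, split one clutch between control oligo and reheated morpholino at your usual dose and about 1.5 times that, each fed and unfed. Add a fluorescent dextran so you can discard poorly injected embryos. If fading is the problem and your gene acts in the mid-intestinal enterocytes, try soaking larvae in the same oligo at 20 µM from day 6 through a meal on day 7, since those cells take it up by pinocytosis. Knockdown is partial and not widely tested, so measure it in that segment. If the effect doesn't hold across three clutches, switch to F0 CRISPR knockouts with three guides, or a stable mutant.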